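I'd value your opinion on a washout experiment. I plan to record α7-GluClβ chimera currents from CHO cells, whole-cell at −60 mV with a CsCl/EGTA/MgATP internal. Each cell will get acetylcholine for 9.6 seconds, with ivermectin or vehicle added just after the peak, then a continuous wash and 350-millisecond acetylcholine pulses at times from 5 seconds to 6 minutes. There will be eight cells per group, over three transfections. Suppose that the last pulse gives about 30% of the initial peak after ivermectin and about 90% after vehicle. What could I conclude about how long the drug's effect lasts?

A long acetylcholine application drives these receptors into desensitisation, and the brief pulses afterwards sample how much response has returned while adding little desensitisation of their own. The vehicle group shows normal recovery, so any extra deficit after ivermectin measures the drug's remaining effect. Ivermectin is very lipophilic and binds between the transmembrane helices, so it could easily stay around long after the bath has been exchanged.

Could the low final response just be rundown from the long application and minutes of dialysis? If so, the vehicle cells should lose about as much, since they get the same acetylcholine, internal solution and recording time. They return to 90%, so rundown and leftover desensitisation together cost only about 10%, against a 70% loss after ivermectin. With eight cells per group across three transfections, I'm comfortable attributing that gap to the drug.

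I'd conclude that ivermectin's inhibition of the acetylcholine response persists for at least 6 minutes of continuous washing, at which point the response is still only about a third of the time-matched control. That is a lower bound on the duration, since the recording ends before recovery, and it holds whether the drug stays bound or lingers in the membrane and rebinds. You could write that the effect was long-lasting, with responses reaching only about 30% of the initial peak after a 6-minute wash, compared with 90% after vehicle.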